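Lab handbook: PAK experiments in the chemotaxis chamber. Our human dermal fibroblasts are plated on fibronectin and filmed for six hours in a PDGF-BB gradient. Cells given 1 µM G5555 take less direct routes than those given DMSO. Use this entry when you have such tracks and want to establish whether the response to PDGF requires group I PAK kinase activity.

The essential control is PI3K co-inhibition. Inhibited PAK appears to accumulate as a scaffold and drive excess PI3K signalling, which may mask the gradient. Another kinase inhibitor, a kinase-dead mutant or a lower dose can do the same.

1. Compare G5555 with DMSO at the assay's dose and timing. Measure phospho-AKT/total AKT and spreading, and score cortactin rings in at least 100 cells per replicate. Results differ among labs, so check our cells. Continue even if phospho-AKT drops, since blots can miss local PIP3 patches.

2. Prepare DMSO, G5555, 10 µM LY294002 and combined treatments an hour before tracking. Run each with and without a gradient to separate the response from baseline movement.

3. Calculate persistence as net displacement divided by path length. Use equal durations, because the ratio depends on tracking time. Subtract persistence without the gradient from persistence with it. Assess speed and alignment separately, as the evidence concerns persistence.

4. Confirm that the response survives LY294002 alone. If the process itself needs PI3K, this test is uninformative.

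5. Repeat the step 1 readouts under co-treatment and confirm that PAK stays inhibited, adjusting doses as needed. Otherwise, poor inhibition could explain either outcome.

6. Compare G5555 against DMSO, then the combination against LY294002. If the defect disappears, the response can run without PAK catalysis when PI3K is inhibited. If it shrinks, PI3K probably explains part. Whatever remains supports, but does not prove, a direct requirement.

7. If resources permit, deplete PAK1 and PAK2, with and without G5555. An effect of inactive PAK needs the protein, so depletion should weaken it without reproducing it.

When reporting, state that the scaffold mechanism is a model, that the migration evidence is narrow and that LY294002 is imperfectly selective.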